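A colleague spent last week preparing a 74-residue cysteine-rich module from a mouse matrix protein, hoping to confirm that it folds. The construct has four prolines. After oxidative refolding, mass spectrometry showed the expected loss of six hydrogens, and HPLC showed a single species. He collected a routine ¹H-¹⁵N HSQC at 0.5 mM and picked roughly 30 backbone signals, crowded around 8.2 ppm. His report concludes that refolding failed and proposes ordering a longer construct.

The conclusion is premature, and he should keep the material. This module ought to give 69 backbone signals, so more than half are overlapped or invisible. A folded module that self-associates would lose its dispersed signals through slow tumbling and leave just such a central cluster. Neither HPLC nor intact mass would normally reveal that association.

The missing experiment is a much longer acquisition at about 20 μM, followed by stepwise additions of CHAPS to roughly 10 mM at unchanged pH and temperature. He should count peaks at low contours and settle on the gentlest condition that brings him near 69. The recipe has not been widely validated, so size-exclusion chromatography would be a useful independent check.

Recovery of many outlying peaks would support a fold, without establishing native disulfides. Redesign becomes reasonable if almost all the signals are present, sharp and still clustered.

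Any later binding test should include labeled partner with a slight excess of unlabeled module and no CHAPS, since detergent could conceal an interaction.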